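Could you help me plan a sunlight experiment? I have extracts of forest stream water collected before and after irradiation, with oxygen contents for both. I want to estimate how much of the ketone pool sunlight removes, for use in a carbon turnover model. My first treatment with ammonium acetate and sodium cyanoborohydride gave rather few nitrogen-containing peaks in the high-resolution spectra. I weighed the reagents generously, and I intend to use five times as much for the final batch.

Hold off on that increase, because you may already be using too much. Labeling can peak at an intermediate dose, and a fivefold overshoot can roughly halve the signal. Unequal suppression could then enter your model as a sunlight effect. This behavior is unexplained and rests on one material, so check both extracts.

Calculate oxygen millimoles as milligrams times oxygen mass fraction, divided by 16. Using 2 mg portions in 1 mL of anhydrous methanol under argon, run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, with replicate reagent-free controls. Add the hydride 30 minutes after the ammonium and stir for 48 hours at room temperature. Evaporate, redissolve at pH 2 in a hood because hydrogen cyanide can evolve, and extract.

Compare the extracts at the doses where their nitrogen-containing signal and extracted nitrogen both peak. If you need more conversion, extend both to 168 hours, accepting poorer carbon recovery.

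Each abundance is an approximate lower bound, so treat their difference cautiously. Also check for aldehydes, which sunlight can produce and these reagents also label.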